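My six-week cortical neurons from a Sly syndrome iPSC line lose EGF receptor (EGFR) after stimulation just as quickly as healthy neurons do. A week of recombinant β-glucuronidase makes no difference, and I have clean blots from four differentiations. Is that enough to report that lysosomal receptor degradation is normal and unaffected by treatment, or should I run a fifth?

Spend the next batch on a receptor with a different entry route. Sly neurons can clear EGFR yet fail to degrade the raft-dependent coxsackievirus and adenovirus receptor (CAR), a fault that enzyme can reverse. More EGFR blots would never reveal it.

Stimulate healthy, patient and treated neurons with recombinant canine adenovirus type 2 fiber knob. Compare CAR/actin with baseline after about two hours, confirming that controls show clear loss. Evidence across patients is lacking, so see what your line does. Until then, report only that EGFR degradation is normal.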